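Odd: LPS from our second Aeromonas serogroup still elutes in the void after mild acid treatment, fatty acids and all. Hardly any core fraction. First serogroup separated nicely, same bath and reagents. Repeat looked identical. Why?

Most likely the second LPS is largely uncleaved, since conditions that suit one strain can be too mild for another of the same species. Intact LPS forms aggregates that run in the void, which explains both the fatty acids and the missing core. With the first serogroup working and the repeat identical, the cause lies in this LPS or its preparation.

A different serogroup may also have a different core, though that explanation is uncertain. Aeromonas cores typically have a single phosphorylated Kdo, and differences in substitution can affect the rate. Poor dispersion can also shield the Kdo linkage from the acid. Residual salts or buffer can raise the pH of dilute acetic acid, so measure the actual suspension, which should be around pH 3.

The other possibility is that cleavage worked but the lipid A stayed suspended and ran with long O-chains, which can also elute in the void. If most cores carry O-antigen, little free core is expected. To distinguish these, extract some void material with chloroform, methanol and water at 2:2:1.8, and run another portion on silver-stained SDS-PAGE beside untreated LPS. Persistent LPS bands mean incomplete cleavage. Loss of the bands, with lipid A in the lower phase by TLC or MALDI, means you only need to extract before loading and perhaps use a larger-pore gel such as Sephacryl S-200.

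If it is uncleaved, freeze-dry the void material and reuse it. Sonicate 1 mg portions in 2% acetic acid and heat at 100 °C, taking hourly gel samples for about four hours. If it resists, try sodium acetate at pH 4.5 with 1% SDS for one to two hours at 100 °C. If bands persist, repeat the time course with acetic acid and SDS at 2% each, then 4% each. Scale up the mildest treatment that removes the bands, drying afterwards and washing any SDS from the lipid A with acidified ethanol. Stronger treatment can strip phosphate, acyl chains or labile sugars, so confirm structural differences on an independent preparation by a second method, such as 1 M acetic acid at 100 °C for 1.5 to 4 hours.

Should these fail, O-deacylation in 12.5% aqueous ammonia at 37 °C for 16 hours usually gives material soluble enough for O-antigen NMR. It also strips O-acetyl groups, so keep some LPS back, as these may contribute to serogroup specificity.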